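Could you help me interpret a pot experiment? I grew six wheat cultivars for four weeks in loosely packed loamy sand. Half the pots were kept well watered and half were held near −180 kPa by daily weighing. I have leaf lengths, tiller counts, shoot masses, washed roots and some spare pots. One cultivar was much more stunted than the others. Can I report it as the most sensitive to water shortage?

Most people would start by ranking dry-to-wet growth ratios, but that may mainly rank sensitivity to hard soil. Even loose loamy sand can harden from about 0.3 to 1 MPa by −200 kPa, and 0.75 MPa shortens wheat leaves and reduces tillering despite ample water.

First, probe your spare pots, wet and dry, with a 2 mm, 30° cone penetrometer. Calibrate resistance and matric potential against water content so that your weighings track both.

Next, compare root diameters at equal nitrate supply. Thickening suggests impedance, since water shortage usually leaves roots thinner or unchanged. Regress final daily transpiration on shoot mass and root length density, then add watering treatment. Little improvement hints that water supply was secondary.

Most importantly, grow these cultivars in sand columns standing in nutrient solution, with the water table 30 cm down. Apply 17 kg on a 14 cm disc, giving controls foam dummies. Matching stressed-to-control ratios and rankings would indirectly support impedance.

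Until then, write "sensitive to moderate soil drying, possibly through hardening", and say that sensitivity to water shortage is unproven.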